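A hasty reader would blame poor drug loading in warmed surfactant vesicles on insufficient heat, since heat helps drugs cross membranes. In fact, these vesicles trap more doxorubicin at room temperature than at 60 °C, probably because heating drains the chemical gradient that draws the drug inside.

Expansion microscopy holds a similar surprise. Cells are chemically tied to a gel, which swells to enlarge them. Too little anchoring leaves dense structures undersized, but so does lengthy anchoring with methacrolein, probably because it fixes them too firmly.

The mechanisms differ, but each treatment has a second effect that eventually outweighs its benefit.

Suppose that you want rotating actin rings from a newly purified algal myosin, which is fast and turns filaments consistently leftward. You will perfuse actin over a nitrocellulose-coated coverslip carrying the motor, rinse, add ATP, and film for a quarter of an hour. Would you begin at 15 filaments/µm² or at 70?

The larger number promises more of the collisions that build rings, but it too may have a second effect.

| System | Input raised | Wanted result | Probable obstacle |
|---|---|---|---|
| Vesicles | Heat | Trapped drug | Drained gradient |
| Gel | Anchoring time | Full expansion | Overfixation |
| Gliding assay | Actin density | Rings | Persistent streams |

Filaments initially stream along the perfusion direction, and have to curve out to form rings. At 70, you might film only streams and wrongly dismiss the motor.

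Begin at 15. The analogies cannot supply that number, which belongs to one fast plant myosin. Its rings form best near the onset of collective motion, maturing in about ten minutes, while additional actin delays and suppresses them well short of surface saturation. To learn whether your motor agrees, follow with a chamber at 40 and compare ring counts at matched times. If even 15 gives lasting streams, check the rinse and go lower.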